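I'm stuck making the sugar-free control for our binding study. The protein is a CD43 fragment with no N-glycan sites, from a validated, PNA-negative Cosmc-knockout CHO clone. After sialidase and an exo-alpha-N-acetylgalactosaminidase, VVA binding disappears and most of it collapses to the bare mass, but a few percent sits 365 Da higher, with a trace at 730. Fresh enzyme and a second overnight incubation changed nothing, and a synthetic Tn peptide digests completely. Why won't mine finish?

The extra 365 Da is Hex-HexNAc, and 730 is two of them. My best bet is a little core 1, whose galactose caps the GalNAc so that your exo-enzyme cannot remove it. Cosmc is the chaperone for T-synthase (C1galt1), so even a true knockout may retain trace activity, perhaps because some enzyme folds without it. This is not seen in every lab and may not hold in CHO, so check with the digest below. A few percent of molecules carrying one such chain is a tiny fraction of CD43's many glycans, which cell staining with PNA could easily miss, especially without sialidase. A few Cosmc-positive cells could also supply it, as could carryover from a column used for wild-type protein.

Treat a desialylated aliquot with O-glycosidase (endo-alpha-N-acetylgalactosaminidase) at about pH 7.5 and 37 °C for a few hours to overnight, with asialofetuin as a control, and repeat the intact mass. Loss of both peaks confirms core 1 and solves the problem. Alternatively, use a beta-1,3-galactosidase followed by your exo-enzyme. If future batches must be free of core 1 from the start, knock out C1galt1 itself and verify the product by MS.

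If the peaks survive, mass alone may be hiding a different disaccharide or linkage. Try a broad-specificity beta-galactosidase and get glycopeptide MS/MS before buying more enzymes. For core 1 that is merely inaccessible, pass the desialylated digest over PNA agarose and keep the flow-through. Expressing the fragment in E. coli is the surest sugar-free fallback.

Repurify before the binding study, since leftover enzyme could strip your Tn sample, and put that sample through matching incubations without the deglycosylating enzymes.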